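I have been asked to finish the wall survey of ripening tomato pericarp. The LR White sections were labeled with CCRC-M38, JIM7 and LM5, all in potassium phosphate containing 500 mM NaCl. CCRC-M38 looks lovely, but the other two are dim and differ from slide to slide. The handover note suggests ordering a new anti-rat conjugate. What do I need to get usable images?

Both dim antibodies are rat, so the conjugate is tempting to blame, but 500 mM NaCl can itself make LM and JIM binding unreliable. Good mouse CCRC labeling cannot exclude that. I will move their washes and secondary dilution to 10 mM potassium phosphate, pH 7.2, with 100 mM NaCl. Since this advice rests on limited Arabidopsis experience, I will label adjacent tomato sections at both concentrations, with identical reagents and exposure, plus positive tissue and no-primary controls in each. If specific signal returns, I will relabel the series. If positive tissue stays dim in both, I will check the antibodies.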